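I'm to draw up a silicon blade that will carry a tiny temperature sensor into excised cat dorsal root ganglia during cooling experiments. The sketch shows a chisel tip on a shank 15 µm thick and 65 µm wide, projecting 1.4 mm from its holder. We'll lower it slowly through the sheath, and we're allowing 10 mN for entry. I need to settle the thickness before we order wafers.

Whatever sensor it carries, this is a slender column, so its buckling load is P = π²EI/(KL)², with I = wt³/12 for width w and thickness t. Using E = 169 GPa, L = 1.4 mm and the usual pinned tip, K = 0.7, I get about 32 mN.

That looks comfortable, but thin chisel-tipped shanks with such margins often buckle or snap on this sheath. Possibly the tip skids or the ganglion shifts. I should start from the worst case, a free tip with K = 2, and that leaves me only about 4 mN. Just getting back to 32 mN takes eight times the bending stiffness, or double the thickness.

Then I want P to be at least three times the entry force. Thicker blades need more force, roughly 10–30 mN across the likely thicknesses, so I can't simply keep the 10 mN allowance. If it takes 20 mN, I need 60 mN, which means about 38 µm.

I'll pencil in 38 µm, measure the entry force with a blade too stiff to buckle, and order wafers from that figure using K = 2 and the threefold margin.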